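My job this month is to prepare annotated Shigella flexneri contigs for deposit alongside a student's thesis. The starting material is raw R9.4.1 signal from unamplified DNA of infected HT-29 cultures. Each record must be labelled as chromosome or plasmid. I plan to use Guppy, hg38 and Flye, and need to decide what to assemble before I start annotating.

If I assemble every read that escapes hg38, I'll be depositing human repeats as plasmids, with the chromosome and largest plasmid snarled together. Human cells have no Dam methyltransferase, so its mark can vouch for a read without any bacterial reference.

I'll call modifications with Guppy's all-context model, subtract the host, and then require 6-methyladenine in at least one Dam site per read. From those reads, Flye recovers the chromosome and real plasmids. The chromosome may need a few separate records. Those are the contigs I'll annotate and submit.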